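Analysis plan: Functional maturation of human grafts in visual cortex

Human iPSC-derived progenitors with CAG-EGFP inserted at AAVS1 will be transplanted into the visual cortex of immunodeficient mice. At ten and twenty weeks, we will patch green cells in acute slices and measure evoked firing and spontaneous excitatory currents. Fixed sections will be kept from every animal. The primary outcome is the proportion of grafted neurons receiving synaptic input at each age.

Recordings will be reported as describing EGFP-positive neurons. Even AAVS1 reporters can be silenced during differentiation, so targeting green cells could exclude mature neurons and conceal progress between the two ages. Support for this bias is only qualitative, and we will estimate its size ourselves.

With EGFP hidden, an observer will select cells positive for both STEM121 and MAP2. Their unamplified fluorescence will then be scored against a threshold calibrated in live slices, giving the targetable fraction f for each mouse. Visibility will also be compared between ages and with that of SOX2-positive or DCX-positive human cells.

The primary outcome will be p = f × v + (1 − f) × u, where v and u are the proportions of visible and invisible neurons with input. To obtain u, we will patch nonfluorescent cells, fill them with red dye and verify their human neuronal identity afterward. If those recordings fail, we will set u to 0 and 1 and report the resulting bounds, noting that sampling error widens them.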